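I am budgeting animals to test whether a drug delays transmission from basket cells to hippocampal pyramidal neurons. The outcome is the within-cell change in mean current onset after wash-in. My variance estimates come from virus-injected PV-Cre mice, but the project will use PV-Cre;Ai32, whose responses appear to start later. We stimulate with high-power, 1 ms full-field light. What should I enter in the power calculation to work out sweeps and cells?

Carry over your viral sweep-to-sweep standard deviation, s, as the starting estimate. Scaling it up with the longer latency would overbudget: doubling s quadruples the sweeps needed for equal precision. Under strong light, reporter expression can add a steady delay without detectably increasing jitter, and that delay cancels within each cell.

With n independent sweeps per condition, each cell's change has standard error s√(2/n). Include between-cell variation in drug response when choosing cell numbers. Evidence across pathways is thin, so verify s in a few Ai32 cells before ordering.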